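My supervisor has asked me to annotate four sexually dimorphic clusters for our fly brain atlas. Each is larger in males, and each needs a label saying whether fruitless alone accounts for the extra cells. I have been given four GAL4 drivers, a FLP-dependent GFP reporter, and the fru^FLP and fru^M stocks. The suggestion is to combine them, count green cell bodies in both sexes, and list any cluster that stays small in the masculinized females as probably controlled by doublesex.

Writing out the genotype, I see that these females would be fru^M/fru^FLP. The knock-in is hypomorphic, so I could treat it as neither wild type nor null. Simply dropping it leaves fru^M/+, which is also a poor test. Tk-GAL4 neurons are only partly specified in that background, yet reach male numbers in fru^M/fru^4-40 females. Counting FruM-producing copies would never have warned me, as both have one.

I will therefore switch to Otd-nls:FLPo, recognize cells by FruM antibody and projections, and breed fru^4-40 into each labeling stock. The annotations will rest on fru^M/fru^4-40 females. I do not know whether my clusters share the Tk effect, so a separate fru^M/+ group will tell me.

For reference I need females lacking fru^M and three kinds of males: +/+, +/fru^4-40 and fru^M/fru^4-40. I will tally bright and dim cells per hemibrain, apply ANOVA with Tukey's test, and check projection volumes on the standard brain.

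A cluster earns a tentative doublesex label only if it stays unmasculinized over the deficiency, as P1 does.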